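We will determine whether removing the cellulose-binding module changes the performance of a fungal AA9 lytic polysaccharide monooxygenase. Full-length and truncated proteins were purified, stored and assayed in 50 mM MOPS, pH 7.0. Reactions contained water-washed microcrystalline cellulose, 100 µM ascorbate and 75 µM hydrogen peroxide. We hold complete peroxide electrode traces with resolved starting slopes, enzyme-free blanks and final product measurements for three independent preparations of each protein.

Buffer can distort such a comparison when phosphate is present, since it slows copper reduction and hastens inactivation in some LPMOs. A low yield might then reflect sensitivity to the medium. Here both proteins have been in MOPS throughout, and the washed cellulose brings in no other buffer. That concern does not apply, so we will compare the proteins directly, without a phosphate titration or additional buffer series.

For each trace, we will fit the early linear region, subtract the blank slope and divide by enzyme concentration to obtain the initial rate. Total turnover will be calculated as final oxidized product per enzyme molecule. Reactions that consumed all their peroxide will be marked, because their totals give only a lower bound on capacity.

Independent preparations will be the unit of replication. For both outcomes, we will show the individual values and report the ratio of truncated to full-length enzyme, with a 95% confidence interval calculated on the log scale. Differences will be attributed to removal of the module under the stated conditions, namely MOPS at pH 7.0 with this cellulose loading.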